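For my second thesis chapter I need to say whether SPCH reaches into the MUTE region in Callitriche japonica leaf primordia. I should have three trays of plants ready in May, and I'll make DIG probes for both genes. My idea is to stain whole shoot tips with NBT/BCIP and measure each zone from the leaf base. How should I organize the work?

My answer hangs on where SPCH stops, and purple alone could mislead me. In this species it marks only the very base, while tyramide fluorescence in cleared tissue under a confocal also shows apical SPCH cells overlapping MUTE. Staining more tips the same way wouldn't test that edge.

The first tray therefore goes to a comparison. SPCH changes with growth, so I'll sort primordia by size and hybridize one matched set with my SPCH probe, using the fluorescence protocol. Only at detection will it become three sets: normal colour time, extra colour time and fluorescence. With a sense control apiece, that makes six tubes.

I need to order mouse anti-DIG, goat anti-mouse and Alexa Fluor 488 tyramide, and allow two days in 1% Calcofluor White in ClearSee before my confocal booking. I'll score only granular dot clusters that the controls lack.

Matching edges would let me keep my original plan. Extra colour time may do if it recovers the same cells without staining its control. If fluorescence alone reveals more cells, the chapter's maps will be fluorescent.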